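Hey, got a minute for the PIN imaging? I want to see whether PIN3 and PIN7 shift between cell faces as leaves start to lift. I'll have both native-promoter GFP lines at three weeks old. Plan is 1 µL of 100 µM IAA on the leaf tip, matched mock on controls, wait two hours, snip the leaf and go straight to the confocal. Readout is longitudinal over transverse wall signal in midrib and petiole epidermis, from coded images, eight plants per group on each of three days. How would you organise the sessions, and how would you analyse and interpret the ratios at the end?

Let's follow the auxin first. We apply 100 pmol, far more than the tip normally holds, but much stays on the cuticle or is conjugated, and only part reaches the petiole. Tip auxin is a reasonable mimic of the shade signal, so the dose limits our claim without spoiling the comparison. Attributing a shift to light would need a tip far-red treatment.

Next we follow the GFP. Cutting interrupts auxin flow, and PINs can relocate within tens of minutes, but prompt imaging leaves little time for that. At each wall, two neighbouring membranes merge optically, so our ratio reports longitudinal versus transverse enrichment, not transport direction.

We'll therefore stagger dosing by one imaging slot, interleave lines and treatments at matched times of day, record leaf angle, and image within about ten minutes of cutting. We'll keep leaf surface, position, depth and settings fixed. We'll average background-subtracted log ratios per plant and compare IAA with mock for each line and region, blocking by day and checking both wall intensities separately. A rise means relative enrichment on longitudinal walls after tip auxin, and a fall means transverse enrichment. No change leaves apical-basal switches and shifts in deeper tissues open.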